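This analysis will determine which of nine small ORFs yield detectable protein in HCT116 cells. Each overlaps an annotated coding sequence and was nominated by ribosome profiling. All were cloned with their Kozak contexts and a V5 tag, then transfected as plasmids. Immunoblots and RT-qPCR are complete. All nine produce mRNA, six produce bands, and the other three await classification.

The three negatives will remain unclassified until retested, because ribosomes can bypass a start stripped of its native upstream sequence. That sequence can help enough to outweigh its own AUGs. For each ORF, we will compare protein and mRNA from the existing construct, one with the complete native leader, and one with that leader's AUGs mutated. We will use plasmid transfection, since the benefit can diminish with mRNA delivery and reverse in extracts. Bands must disappear upon mutation of the ORF's start. Precedent is limited, so rescue will not be assumed.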